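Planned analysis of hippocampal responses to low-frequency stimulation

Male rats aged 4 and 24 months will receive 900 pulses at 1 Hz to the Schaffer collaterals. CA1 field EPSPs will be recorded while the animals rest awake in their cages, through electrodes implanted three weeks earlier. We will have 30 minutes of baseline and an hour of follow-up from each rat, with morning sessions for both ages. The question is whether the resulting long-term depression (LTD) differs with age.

In acute slices, 1 Hz LTD takes hours after dissection to become fully expressible, and aged tissue needs longer than adult tissue. That is why slice comparisons of capacity call for trains at about 5–7 hours and a check that both ages have plateaued. Our recordings come from intact animals that have had three weeks to heal. No tissue is cut and incubated, so there is no recovery from slicing to wait for, and we will use the standard analysis.

The train will follow as soon as a stable baseline is complete. For each rat, percentage LTD will equal 100 × (1 − mean slope 30–40 minutes after stimulation / mean baseline slope). We will compare ages with Welch's t-test, taking the animal as the unit, and give the difference with its 95% confidence interval. Exclusions for baseline drift or misplaced electrodes will follow criteria fixed in advance. Any difference will be reported as an age difference in the response to this protocol in awake rats.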